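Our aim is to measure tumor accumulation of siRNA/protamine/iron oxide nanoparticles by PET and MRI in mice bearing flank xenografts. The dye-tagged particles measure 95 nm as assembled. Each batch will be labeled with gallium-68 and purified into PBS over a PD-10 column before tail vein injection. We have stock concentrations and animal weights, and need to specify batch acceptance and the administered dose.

All dose calculations will refer to the purified pool after sterile filtration through 0.22 µm PVDF. The column step can aggregate these complexes into micron-sized bodies that may be caught in the lungs, and it also dilutes them. Stock measurements therefore describe neither the size nor the strength of the injection.

Preparation will use a 25 mL PBS equilibration and 0.2 mL fractions. About 1 mL spanning the shared dye and activity peak will be filtered, then assayed for activity, radiochemical purity and concentration against matching particle standards.

Each animal's volume will be its mass multiplied by the dose per kilogram, divided by the filtrate concentration. A batch qualifies only if a permitted volume provides enough gallium-68 and iron for both scans.

Beforehand, a stable-gallium batch will be sized at each stage. Its filtrate must contain a single population comfortably below 200 nm, have polydispersity below about 0.3, and release siRNA on agarose only with heparin. We will budget for roughly 80% recovery but measure it, since that expectation rests on one platform.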